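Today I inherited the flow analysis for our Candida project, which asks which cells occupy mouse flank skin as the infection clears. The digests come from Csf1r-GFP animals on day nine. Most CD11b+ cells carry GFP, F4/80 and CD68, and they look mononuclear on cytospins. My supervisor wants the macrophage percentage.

The panel has no Ly6G. In inflamed skin, Ly6G+ cells that probably do not come from monocytes can show all four features and build up late, so neither agreement nor timing settles identity. That evidence is mainly viral, so I must check our fungal lesions directly.

I will stain fresh digests for Ly6C and Ly6G (clone 1A8) and split the CD11b+ singlets on those first. Subtracting the Ly6G+ percentage from 100 gives my maximum monocyte/macrophage share. Separate CX3CR1-GFP mice can test doubtful cells, with negativity arguing against monocyte origin.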